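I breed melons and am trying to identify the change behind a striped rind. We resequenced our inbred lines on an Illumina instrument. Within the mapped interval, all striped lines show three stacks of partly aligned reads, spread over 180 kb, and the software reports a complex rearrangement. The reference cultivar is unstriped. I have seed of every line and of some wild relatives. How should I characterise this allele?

Treat the three stacks as separate candidate locations. The software has joined them, yet one segment absent from your reference could generate them all. Its reads may attach to small repeat copies in unchanged DNA and get trimmed exactly where the resemblance ends, in striped lines alone.

Search both portions of those reads against the melon genome. Brief matches to a common repeat are a warning.

The decisive work is to amplify across all three locations in striped and unstriped inbreds and read the products on a long-read instrument. Use well-aligned flanks for primers and a generous extension time. Any location where striped plants give ordinary reference sequence is probably unchanged.

Next, make a consensus of the allele you recover, correct it with the Illumina data, and build it into the reference. Map every line again. A complete explanation removes all three stacks, including those far from your edit, and leaves a coverage gap in unstriped lines. Leftover stacks point to a faulty consensus or further variation.

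Check related species before calling it an insertion, because the reference lineage may have lost ancestral DNA.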